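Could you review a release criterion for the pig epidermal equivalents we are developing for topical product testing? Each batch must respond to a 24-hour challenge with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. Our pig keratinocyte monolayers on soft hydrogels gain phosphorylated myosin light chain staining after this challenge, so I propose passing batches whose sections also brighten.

Base release on IL-8 or CCL20 induction, because your rule could reject responsive batches. In human models, these cytokines can decrease myosin phosphorylation in stratified epidermis within a day while increasing it in monolayers, even on soft gels. Junction damage and nuclear YAP occur in both, so neither vouches for an increase. That evidence is narrow and may not transfer to pigs. Establish your own direction by staining phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain in independent batches, then dividing background-subtracted treated intensity by that of matched untreated tissue.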